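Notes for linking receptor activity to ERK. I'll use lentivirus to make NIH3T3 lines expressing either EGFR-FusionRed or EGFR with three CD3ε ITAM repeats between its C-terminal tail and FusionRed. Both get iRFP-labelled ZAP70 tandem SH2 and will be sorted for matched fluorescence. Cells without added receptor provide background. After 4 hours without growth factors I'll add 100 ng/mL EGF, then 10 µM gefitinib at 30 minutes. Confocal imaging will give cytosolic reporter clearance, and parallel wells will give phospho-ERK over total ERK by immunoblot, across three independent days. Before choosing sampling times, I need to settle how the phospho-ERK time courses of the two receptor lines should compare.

EGFR signals to ERK mainly by recruiting Grb2 and Shc to phosphotyrosines in its own tail. Both constructs retain those sites and the kinase domain, and both carry FusionRed, so the comparison turns on whether the ITAMs and bound reporter alter that coupling.

Interference is conceivable, since six extra tyrosines could compete for the kinase, and bound ZAP70 domains could crowd adaptors or slow receptor downregulation. However, the tag lies beyond a long, flexible tail, and the tandem SH2 strongly prefers doubly phosphorylated ITAMs to native EGFR sites. It has no kinase domain, and fibroblasts lack the T-cell machinery that normally relays ITAM signals. Moreover, 100 ng/mL EGF should activate far more receptor than ERK requires, so adaptor recruitment would have to fall substantially to change the blot. Reporter binding may briefly protect the ITAMs from phosphatases, but should not protect the native sites that drive ERK.

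Endogenous EGFR could mask a defective construct if it produced a comparable response alone. NIH3T3 cells express little of it, and the cells without added receptor will reveal its contribution.

The two receptor lines should therefore give essentially the same phospho-ERK time course. As rough estimates, both should peak at 5 minutes or so, partly decline by 30 minutes, and approach baseline within 10 to 20 minutes of gefitinib. Sampling both at 0, 2, 5, 10, 20 and 30 minutes, then 35, 40 and 60 minutes, covers these phases. Only the ITAM line should show marked cytosolic reporter clearance.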